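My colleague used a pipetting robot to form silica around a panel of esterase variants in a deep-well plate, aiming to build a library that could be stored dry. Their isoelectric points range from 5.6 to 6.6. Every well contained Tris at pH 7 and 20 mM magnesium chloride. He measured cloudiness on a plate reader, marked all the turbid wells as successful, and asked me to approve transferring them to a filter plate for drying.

I would hold off, because turbidity reports particles without showing whether they contain esterase. Magnesium can cloud a well while most protein goes uncaptured. Simply omitting it may not help, since proteins in this isoelectric range can yield virtually nothing filterable in Tris. Plates are subject to the same chemistry as tubes.

The important revision is to exchange the variants into 50 mM glycine at pH 7.4, with neither Tris nor additives. This can capture almost everything, although the pH needs watching because buffering is minimal. Its generality is uncertain, so he should retain comparison wells of plain Tris and Tris with 20 mM calcium chloride, plus enzyme-free blanks.

The robot should dispense 1 mL at 1 mg/mL and add prehydrolysed tetraethyl orthosilicate at 1:50. After one hour, he should transfer the mixtures to tubes rated for 14,500 × g, spin at that force and wash with water. The score becomes 1 − (protein mass in supernatant and wash)/(mass dispensed). I would approve each variant's best condition once a filtrate assay confirms that 0.7 μm glass fibre retains it.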